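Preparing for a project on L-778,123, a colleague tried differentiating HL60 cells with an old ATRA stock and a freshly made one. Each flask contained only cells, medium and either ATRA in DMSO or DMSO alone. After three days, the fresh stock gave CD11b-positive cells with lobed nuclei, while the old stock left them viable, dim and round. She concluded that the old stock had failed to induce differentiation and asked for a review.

Surface staining reports differentiation only if CD11b can reach the membrane. Continuous L-778,123 can suppress that signal, along with nuclear lobulation, in differentiating cells, making granulocytic mRNAs and a washout necessary. These flasks never received the inhibitor, however, so her readouts carry their ordinary meaning. The fresh stock also shows that the cells respond and the antibody works. Her conclusion is sound. She should record the percentage of live, single cells positive for CD11b against the DMSO control, discard the old stock and continue with the fresh one.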